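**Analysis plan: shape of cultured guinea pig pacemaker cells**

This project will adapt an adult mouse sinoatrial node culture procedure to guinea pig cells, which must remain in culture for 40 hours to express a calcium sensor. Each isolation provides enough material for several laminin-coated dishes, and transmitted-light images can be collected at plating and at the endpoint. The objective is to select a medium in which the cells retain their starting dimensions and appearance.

**Conditions.** Our lead candidate is 20 µM (S)-nitro-blebbistatin, which sustains length and spindle fraction in mouse cells. Every isolation will also supply dishes with 6.5 µM blebbistatin, 10 mM butanedione monoxime (BDM) and no supplement. In mouse cells, blebbistatin sustains length with minor spindle loss, whereas BDM permits shortening and rounding like unsupplemented medium. Results are inconsistent across laboratories and doses may not carry across species, so we will test these expectations directly.

**Sampling.** Wide fields will be chosen randomly at 0 and 40 hours. Choosing cells by eye is prohibited, because even deteriorated cultures contain a few that look fresh.

**Outcomes.** We will jointly report midline length and spindle percentage, defined as 100 × elongated cells / all cells. Both will include rounded cells. Counts per field will track detachment, and both graph axes will originate at zero.

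**Sample size.** Approximately three pilot isolations will estimate the decline and variance needed to power detection of a decrease under BDM.

**Confirmation.** Following washout, firing rate, maximum diastolic potential, action potential amplitude and membrane HCN4 will be compared with fresh cells.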